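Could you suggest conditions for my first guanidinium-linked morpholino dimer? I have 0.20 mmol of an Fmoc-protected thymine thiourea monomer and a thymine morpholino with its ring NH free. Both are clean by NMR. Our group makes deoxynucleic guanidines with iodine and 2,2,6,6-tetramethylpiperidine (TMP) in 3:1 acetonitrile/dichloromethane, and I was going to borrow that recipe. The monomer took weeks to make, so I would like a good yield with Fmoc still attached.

Change the base to N-ethylmorpholine (NEM) and use plenty. Your recipe suits primary amines, but a morpholino NH is secondary, as is TMP. Despite its bulk, TMP competes for the carbodiimide that iodine generates, and its adducts become the major side products. NEM is tertiary and cannot form a stable guanidine. A large excess raises the yield while leaving Fmoc attached.

Take these quantities, times and the wash as starting points.

1. Dissolve 0.22 mmol of the morpholino in 4–8 mL of dry dichloromethane. Omit acetonitrile, because your thiourea will not dissolve in the mixture.
2. Add 61 mg of iodine, then 253–506 µL of NEM (10–20 equivalents), and finally the thiourea.
3. Stir at room temperature until the thiourea is gone, sampling at 15, 30 and 60 minutes.
4. Evaporate, extract with ethyl acetate, wash with aqueous thiosulfate, concentrate and purify.

Before committing the batch, try small portions with 5, 10 and 20 equivalents of NEM to find where the yield plateaus. Confirm the dimer by its neutral mass, thiourea + amine − 33.99 Da.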